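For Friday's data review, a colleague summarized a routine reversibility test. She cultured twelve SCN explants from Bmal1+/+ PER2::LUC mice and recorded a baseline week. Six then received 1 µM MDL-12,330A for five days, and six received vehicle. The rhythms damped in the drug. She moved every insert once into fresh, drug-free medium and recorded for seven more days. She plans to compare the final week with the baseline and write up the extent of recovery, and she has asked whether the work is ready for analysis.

Go ahead and compare each explant's final week with its own baseline, because a single washout is a fair test for this tissue.

The situation that calls for more is prolonged MDL-12,330A or H-89 treatment of Bmal1-null explants. Those cultures lack cellular clocks and depend on coupling for their rhythms, and they usually remain arrhythmic until a second medium change. Her animals were Bmal1+/+. Wild-type explants recover immediately after removal of this inhibitor, so there is no reason to extend the run.

The analysis can follow the ordinary sequence.

1. Confirm from the notebook that both groups received the same transfer, such as a new sealed dish with 1.2 mL of warm medium and 0.1 mM luciferin, recorded at 36 °C. Matching conditions keep handling effects from being mistaken for drug effects.
2. Subtract slow drift from the baseline and recovery segments using the same settings. A shift in overall brightness does not establish that a rhythm has returned.
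3. Mark successive peaks in the final week. Require several, since fresh medium can produce one transient rise.
4. Measure the intervals between peaks and set them beside the pretreatment values for that explant. Wild-type tissue should run close to 24 hours, give or take about an hour.
5. Compare amplitude before and after treatment, and make the same comparison in the vehicle group. Cultures damp with time and respond to fresh medium, so the vehicle group shows how much change to expect without the drug.
6. Report how many of the six treated explants resumed cycling, along with their periods and amplitudes. If any stayed flat, check the dish seal and tissue viability in the usual way.

The write-up should state the genotype, dose and exposure time, and confine its conclusion to wild-type SCN. The design needs no changes.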